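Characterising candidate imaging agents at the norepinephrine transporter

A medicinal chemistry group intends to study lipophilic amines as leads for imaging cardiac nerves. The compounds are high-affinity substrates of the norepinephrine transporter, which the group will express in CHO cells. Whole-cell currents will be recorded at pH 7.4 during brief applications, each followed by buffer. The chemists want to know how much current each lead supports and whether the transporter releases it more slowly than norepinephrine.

Include a direct switch into saturating blocker before interpreting any decay. In buffer, a current may persist because substrate leaves slowly or because it binds again, and washout alone cannot separate these in any system. A fast blocker prevents renewed binding.

The concern comes from naphthylpropane-2-amines at the human serotonin transporter in HEK293 cells. At pH 7.4 they can give small currents, bell-shaped curves and a washout rebound, probably because neutral amine enters the cell, inhibits from within and leaks out again. External acid restores saturation but leaves a rebinding tail. Laboratories differ in their results, and for the norepinephrine transporter the pattern is a possibility to be tested.

Begin at pH 7.4 with high internal potassium. Apply each lead, and norepinephrine, at a nearly saturating concentration and a tenfold higher one, and wash into buffer. Repeat each application, this time switching within 100 ms into blocker. Cocaine at 100 µM serves for the serotonin transporter, but confirm that your chosen blocker acts quickly and saturates here.

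Next, inspect the amplitudes. A downturn or rebound is reason to try external pH 5.5, substituting 10 mM MES for 10 mM HEPES while the pipette stays at pH 7.2. Measure norepinephrine in both baths, since acid may affect the transporter itself. Retain acid only if it reduces the distortion and preserves that response, and allow for a shift in Km. Undistorted compounds, and questions about net physiological effect, belong at pH 7.4.

In the chosen bath, fit the decays in blocker to I(t) = A exp(−kt) + C. Give most weight to the lower concentration, and report k with its ionic conditions. A value equal to norepinephrine's places only a lower limit on the inward-facing off-rate.

Where a tail remains, reduce concentration and pH and recheck blocker speed before invoking slow release or a slow conformational change. Where blocker eliminates it, conclude that the lead was rebinding, and do not select it for slow release on that evidence.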